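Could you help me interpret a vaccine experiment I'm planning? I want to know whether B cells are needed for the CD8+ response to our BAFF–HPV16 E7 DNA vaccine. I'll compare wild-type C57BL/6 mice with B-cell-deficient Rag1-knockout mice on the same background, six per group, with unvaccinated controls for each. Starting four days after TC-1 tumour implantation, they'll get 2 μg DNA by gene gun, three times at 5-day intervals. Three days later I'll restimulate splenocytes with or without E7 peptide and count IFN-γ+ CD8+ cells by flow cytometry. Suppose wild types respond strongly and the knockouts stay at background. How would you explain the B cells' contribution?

RAG1 is required for V(D)J recombination, which assembles both B-cell and T-cell receptors. Rag1-knockout mice therefore lack mature T cells as well as B cells, and have no CD8+ T cells for your vaccine to prime.

You couldn't attribute that result to B cells, because the knockouts would stay at background whether or not B cells contribute. Unvaccinated controls won't resolve this.

Use μMT mice on the C57BL/6 background, which lack mature B cells but retain T cells. Since their splenic architecture is altered, confirm any defect by depleting wild types with anti-CD20 before vaccination, alongside isotype controls. Report responders both as a percentage of CD8+ cells and per spleen.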